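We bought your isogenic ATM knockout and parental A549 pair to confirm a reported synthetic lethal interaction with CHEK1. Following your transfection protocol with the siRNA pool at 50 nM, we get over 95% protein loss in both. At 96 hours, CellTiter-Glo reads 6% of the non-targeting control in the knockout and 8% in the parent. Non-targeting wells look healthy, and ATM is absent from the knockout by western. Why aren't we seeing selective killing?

Your knockdown is most likely too strong to reveal selectivity. CHK1 is essential even in ATM-proficient cells, so removing over 95% kills both lines, and 6% versus 8% is effectively the assay floor. Any extra dependence in the knockout should appear with partial loss.

Titrate the pool from 50 nM down to about 0.02 nM in threefold steps, keeping total siRNA constant with non-targeting RNA. Measure CHK1 protein in both lines at 48 hours and viability at 72 and 96 hours, seeding so that controls stay subconfluent. Normalise each line to its own control and compare full curves across three experiments, paying most attention to doses where the parent retains 50 to 80% viability.

If the response is too steep, a CHK1 inhibitor gives finer control. Try prexasertib at roughly 0.1 to 100 nM, with the ATR inhibitor ceralasertib as a positive control for ATM-dependent sensitivity. Should cells die at siRNA doses that barely reduce CHK1, test the individual siRNAs for off-target toxicity.

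If the curves still overlap, check that irradiation or etoposide induces KAP1 Ser824 phosphorylation much more strongly in the parent, then try a 10 to 14 day colony assay. No separation there, with a working positive control, would suggest that the reported interaction is weak or absent in A549.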